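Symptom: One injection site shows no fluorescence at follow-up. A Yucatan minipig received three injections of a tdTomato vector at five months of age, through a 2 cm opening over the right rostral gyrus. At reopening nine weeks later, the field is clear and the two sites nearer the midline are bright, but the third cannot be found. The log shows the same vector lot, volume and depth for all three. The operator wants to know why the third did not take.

Likely cause: The site may be labeled but hidden. In young Yucatans, skull remodeling can cover lateral cortex within one to a few months while sparing the medial view.

Action: Using the original surgical photograph, follow the site's vessels to the rim. Extend the opening laterally, resecure any protective disk, and check fluorescence. Consider expression failure only once that cortex is exposed.

Prevention: Inject in the medial half, avoiding the sagittal sinus and its veins. The size of the shift is unknown, so log each site's distance from the edge at injection and reopening.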